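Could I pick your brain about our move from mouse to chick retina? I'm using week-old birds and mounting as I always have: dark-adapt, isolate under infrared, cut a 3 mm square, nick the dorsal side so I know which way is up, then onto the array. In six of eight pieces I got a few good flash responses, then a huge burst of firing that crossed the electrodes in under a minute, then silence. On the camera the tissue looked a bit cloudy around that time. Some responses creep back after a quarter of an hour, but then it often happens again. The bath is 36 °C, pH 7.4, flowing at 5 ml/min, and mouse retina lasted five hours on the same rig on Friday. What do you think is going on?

This is almost certainly spreading depression, probably starting at the corners of your square or the nick. Chick retina is much more susceptible than mouse, and a travelling burst with clouding, silence and slow recovery is the classic picture. Replay the video: a milky front moving at a few millimetres per minute confirms it, and its origin points to the trigger.

It's uncertain how much shape alone helps, so I'd make these changes together:

1. Cut a smooth, rounded piece, since corners tend to start waves even in raised magnesium. Choose an area that has never folded, even if that means a smaller piece. Skip the dorsal nick and record orientation with a drawing or a mark on the backing. Use a fresh blade, transfer by wide-bore pipette, and use the lightest hold-down that works.
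2. Raise magnesium to about 3 to 4 mM for dissection and, if needed, recording, which makes waves harder to start. It also damps synaptic transmission, so settle on the lowest effective level and keep it constant.
3. Cool the bath to 30 to 32 °C to reduce metabolic demand, accepting slower responses. Let the tissue settle for 30 minutes before flashing.

Check that potassium is near 3 mM and that the inflow isn't hitting the tissue. If waves persist, look for a leftover corner, fold or grip mark where they start, and try about 10 mM magnesium during dissection and mounting only, then wash it out. An NMDA antagonist such as 50 µM D-AP5 is the fallback, though it alters ganglion cell responses.

Exclude data recorded after a wave, since returning spikes don't guarantee normal sensitivity.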